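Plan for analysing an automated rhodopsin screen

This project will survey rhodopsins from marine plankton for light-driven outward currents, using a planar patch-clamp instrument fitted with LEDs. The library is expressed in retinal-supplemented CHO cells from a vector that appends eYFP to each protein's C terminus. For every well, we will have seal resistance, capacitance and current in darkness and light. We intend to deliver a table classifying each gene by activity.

The first pass will assign only two labels, "active" and "unresolved." Adding replicate wells cannot make a negative trustworthy, because every replicate shares a C-terminal fusion that may itself abolish transport. Substituting a short epitope carries the same risk.

Clear responders need no recloning. Each unresolved gene will enter a second pass as a pair of constructs. One will encode the tag-free protein. Since that may reach the plasma membrane poorly, its partner will have any predicted N-terminal targeting peptide replaced by a leader comprising residues 1–105 of rat gastric H+/K+-ATPase β-subunit and the first ten of Coccomyxa rhodopsin. In this partner, the Kir2.1 Golgi trafficking signal will separate rhodopsin from eYFP, and the Kir2.1 ER export signal will come last.

The pair will share a plate with the original fusion and an established pump. A reproducible photocurrent from either will count as activity, with ion identity tested afterwards. Remaining genes will be listed as "no current detected" and referred for an independent, tag-free assay. Support for this redesign is limited to essentially one protein in oocytes, so the within-plate comparison will test its usefulness here.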